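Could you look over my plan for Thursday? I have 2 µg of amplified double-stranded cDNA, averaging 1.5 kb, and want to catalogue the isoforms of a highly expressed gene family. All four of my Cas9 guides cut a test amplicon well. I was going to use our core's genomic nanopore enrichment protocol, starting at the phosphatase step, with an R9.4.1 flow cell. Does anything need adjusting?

Yes, start by sealing the 3′ ends. You have twenty times the ends of an equal mass of 30 kb DNA, and phosphatase leaves their hydroxyls free. They seem to carry half-ligated adapters into the run, occupying over half your pores.

Give the cDNA two hours at 37 °C with terminal transferase and ddGTP, inactivate, purify and begin your protocol. Between cutting and tailing, remove Cas9 with thermolabile protease and heat-inactivate, which itself brings around fourfold more data. This isn't widely validated, so check early on that hardly any pores show adapter.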